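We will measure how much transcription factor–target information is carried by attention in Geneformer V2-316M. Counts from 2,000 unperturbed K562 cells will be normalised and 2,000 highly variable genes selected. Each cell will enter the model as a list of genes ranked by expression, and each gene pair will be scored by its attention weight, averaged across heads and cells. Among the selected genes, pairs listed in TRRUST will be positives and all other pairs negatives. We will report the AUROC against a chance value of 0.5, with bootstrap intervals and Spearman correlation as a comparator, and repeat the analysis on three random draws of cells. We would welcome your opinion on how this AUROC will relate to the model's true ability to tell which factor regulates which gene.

I'll start with the numbers. Two thousand genes fit the 4,096-token context and give four million ordered pairs. TRRUST holds roughly 9,000 interactions, so I'd expect only a few hundred to survive selection, concentrated on a few dozen well-studied factors and their popular targets.

That makes me doubt 0.5 as the reference. If roughly 5% of genes are TRRUST regulators, merely flagging them beats 95% of negatives and ties the rest, giving an AUROC near 0.97 without matching any factor to its target. Attention varies with gene identity, expression rank and detection frequency, so capturing just a tenth of that margin would give about 0.55. I'd expect any pair-specific gain to be a few hundredths at most. Redrawing cells and bootstrapping preserve this bias, and Spearman correlation has its own dependence on expression.

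Unlisted true interactions worry me less, since even 40,000 would contaminate only 1% of negatives.

I therefore expect the AUROC mainly to reflect which genes are involved, with any excess over 0.5 probably overstating knowledge of who regulates whom. I'd restrict sources to TRRUST factors, match negative targets on expression and detection, and compare against networks rewired to preserve each factor's and target's degree. Only the excess over that null supports pair-specific information.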